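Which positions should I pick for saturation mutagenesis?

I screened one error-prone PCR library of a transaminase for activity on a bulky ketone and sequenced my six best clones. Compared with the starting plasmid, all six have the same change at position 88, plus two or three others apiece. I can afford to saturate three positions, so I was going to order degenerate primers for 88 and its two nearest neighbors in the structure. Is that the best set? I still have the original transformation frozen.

Hold the order until you know how common that change was before screening. A trace variant in your plasmid prep can dominate a library after a PCR or cloning bottleneck, picking up different extra mutations along the way. A neutral change at starting frequency f appears in all six winners with probability f^6, or about 53% if f is 0.9. You could spend all three sites on an irrelevant region.

Plate your frozen transformation with only the plasmid's antibiotic and sequence four random colonies. Rereading the plasmid won't do, since Sanger can miss variants below roughly 15–20%.

If the change appears in those colonies, regard it as probable background. Draw your sites from the remaining mutations, favoring ones that cluster or make similar chemical changes. If it is absent, 88 stays a candidate, although four colonies cannot prove it was rare.

Then make the single mutants, including the one at 88, in a purified, verified parent and assay them against that parent in fresh cells. Retry failures alongside the shared change, and saturate the positions that prove to matter.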